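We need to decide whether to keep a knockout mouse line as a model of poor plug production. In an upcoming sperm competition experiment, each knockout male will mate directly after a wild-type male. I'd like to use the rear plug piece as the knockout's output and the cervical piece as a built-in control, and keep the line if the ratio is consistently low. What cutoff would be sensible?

I wouldn't set one on that ratio. In twice-mated bank voles, a mixed plug that comes apart has only second-male protein at the rear, but both males' protein in the cervical piece. One-piece plugs can also be mixtures. Applying this to mice is an extrapolation, but the same pattern would put knockout material into your control and could make a normal line look deficient.

Rest knockouts and wild-type littermates for at least seven days, give each his own unmated female, and weigh the entire plug. Seminal vesicle mass is a reasonable additional index, provided it predicts those weights in each genotype.

To use the competition plugs too, put one rival on feed with half its lysine carbon-13 labelled for at least 40 days and the other on matched plain feed. Confirm full labelling in single matings, then run mass spectrometry on trypsin digests from both ends of each plug or piece. Tally the mixed plugs and leave both males' masses blank for them.

Decide the line's future on the single-mating weights.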